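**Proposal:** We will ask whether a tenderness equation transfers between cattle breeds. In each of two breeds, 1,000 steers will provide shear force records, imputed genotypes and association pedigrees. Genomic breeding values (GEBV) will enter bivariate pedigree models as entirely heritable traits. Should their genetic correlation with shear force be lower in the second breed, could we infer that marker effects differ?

**Review:** This comparison rests on a proportion that is assumed in both groups and measured in neither. When such an assumption fails, the discrepancy is credited to whatever is being estimated. Plant virologists meet this when counting founding genomes with two colours: if they wrongly assume equal colour shares, the shortage of two-colour cells reads as fewer founders.

Here the assumed proportion is GEBV heritability. If it were really 1.0 in one breed and 0.5 in the other, theory predicts a correlation about 30% lower in the second with no difference in marker effects. A positive residual covariance, left out, could instead mask a real gap.

Full heritability holds in theory, but estimates from imputed genotypes and recorded pedigrees range down to about 0.4, probably in part because of data errors. Please estimate GEBV heritability within each breed. In the joint models, estimate both residual variances and their covariance, since the steers contribute both observations, requiring only positive definite matrices. Base the breed comparison on those fits and their standard errors.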